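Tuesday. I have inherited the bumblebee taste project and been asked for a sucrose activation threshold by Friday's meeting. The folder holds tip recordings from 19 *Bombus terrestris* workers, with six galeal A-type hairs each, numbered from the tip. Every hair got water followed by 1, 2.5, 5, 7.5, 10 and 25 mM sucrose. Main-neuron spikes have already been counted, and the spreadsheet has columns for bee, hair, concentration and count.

My first instinct is to use everything and subtract each hair's water count. But that assumes the background stays put as sugar rises. Hairs 4–6 fire more in water, and even nonstimulating sugars shut that firing down above around 10 mM, right within my range. If sucrose does the same, lost water spikes will cancel gained sugar spikes, and my threshold could come out high.

Would a position term help? An additive one shifts every concentration equally, so it would not. Sorting again will not help either, since the water spikes may come from the very same cell. Skipping the blank would let me mistake them for sugar detection.

So I will take hairs 1–3 from all 19 bees. The positional evidence is sparse, so I will check the water rows alone and lock that choice before opening the sucrose rows.

Then I will fit `count ~ factor(concentration) + (1|bee) + (1|bee:hair)`, inspect residuals and run corrected contrasts against water. On Friday I will show the lowest significant increase and the step beneath, labeled as applying to these three hairs.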